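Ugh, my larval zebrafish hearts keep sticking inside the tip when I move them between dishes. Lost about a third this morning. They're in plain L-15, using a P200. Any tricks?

Add protein to your L-15, either 1% BSA or 5 to 10% FBS, because hearts stick readily to bare plastic in plain medium. Pipette that up and down several times in each new tip before picking any up, and coat the dishes too.

Set the P200 to about 20 µL, draw up a little medium first, and move only a few hearts at a time, keeping them near the opening so they can't settle on the wall or touch the meniscus. Expel them under the surface while watching through the scope. Any that stick will often come free with a few gentle flushes.

If you're still losing some, switch to a fire-polished glass Pasteur pipette coated the same way. Choose BSA if a trypsin digestion comes next, since serum inhibits it.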